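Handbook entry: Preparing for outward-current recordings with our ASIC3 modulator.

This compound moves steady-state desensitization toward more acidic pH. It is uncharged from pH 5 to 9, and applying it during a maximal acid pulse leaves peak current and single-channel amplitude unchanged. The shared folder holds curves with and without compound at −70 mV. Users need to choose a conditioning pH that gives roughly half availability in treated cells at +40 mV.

Carrying a shift between voltages is risky when a charged drug occupies the pore. Amiloride, for example, loses most of its ASIC3 desensitization shift as depolarization relieves block. Our compound is neutral and does not block, so that mechanism is absent and the ordinary procedure applies.

1. Fit the stored curves to 1/[1 + 10^(n(pH50 − pH))]. Leave n free, because a modulator can change steepness as well as position.

2. Subtract the treated midpoint from the control midpoint. This gives the shift to use as your working estimate.

3. Keep the same calcium, compound concentration and conditioning time, because each can affect the size of the shift.

4. Record the day's vehicle curve at +40 mV and subtract the stored shift from its midpoint. Using a fresh baseline allows for differences in the cells and recording conditions.

5. Condition treated cells at the resulting pH and begin the experiment. Normalize to responses from pH 8 as usual, since these track rundown and show whether availability is near one half.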